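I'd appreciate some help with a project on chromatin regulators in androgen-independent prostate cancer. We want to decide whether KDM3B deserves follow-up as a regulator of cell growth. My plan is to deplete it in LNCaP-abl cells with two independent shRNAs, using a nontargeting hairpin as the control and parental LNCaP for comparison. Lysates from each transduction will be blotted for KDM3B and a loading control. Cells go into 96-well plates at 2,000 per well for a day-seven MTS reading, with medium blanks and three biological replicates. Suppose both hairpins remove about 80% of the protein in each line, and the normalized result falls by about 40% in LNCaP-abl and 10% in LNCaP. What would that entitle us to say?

Let's follow the signal from the seeded cells. Over seven days they divide, die or detach, and the survivors supply reducing equivalents that turn MTS into formazan. That product is soluble and is read in the same well, so we leave nothing behind in a wash or extraction. Blanks remove the medium's contribution, and dividing by each line's nontargeting control cancels its baseline metabolism and ordinary cell losses.

What remains is cell number multiplied by dye reduction per cell. Could KDM3B loss change only the second term? We would need a 40% metabolic drop, with both hairpins and mainly in one line, that left growth untouched for a week. Some contribution is possible, but slower growth is much likelier. If controls double roughly three times, losing just three-quarters of a doubling gives our result.

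At the reader, saturation could compress the LNCaP difference. That is unlikely from 2,000 slowly growing cells, provided the controls remain subconfluent and within the linear range.

We can therefore say that KDM3B depletion lowers the viable-cell signal more in LNCaP-abl than in LNCaP at comparable knockdown, most likely by reducing growth. That justifies follow-up, starting with direct counts and a rescue. We have not yet separated slower division from death or shown that androgen independence causes the sensitivity.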